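What else might a trusted stain be showing me? I've been reading about QUMA-1, a dye that picks out four-stranded RNA in human cells. In fixed malaria parasites, much of its glow comes from DNA, and it takes digestion with enzymes to tell the sources apart.

Likewise, NG2 staining is used to count dividing precursors of myelin-forming cells, yet it also catches dividing microglia, the brain's immune cells, especially after irradiation. In both cases, changing the sample brings in a target that the original validation never faced.

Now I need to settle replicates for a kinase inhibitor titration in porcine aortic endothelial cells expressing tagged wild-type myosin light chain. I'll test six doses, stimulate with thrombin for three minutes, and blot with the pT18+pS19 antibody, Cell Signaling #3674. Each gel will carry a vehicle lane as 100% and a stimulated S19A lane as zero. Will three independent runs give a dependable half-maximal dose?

My zero assumes that selectivity seen in native protein carries over to a mutant. But S19A has its own counterpart of the parasite DNA or the microglia: protein phosphorylated only at T18, which this antibody detects on blots. Subtracting that real signal would exaggerate inhibition and make the drug look too potent, however many runs I averaged.

So a pilot comes first, with all four constructs, stimulated and unstimulated. After thrombin I expect bands from wild type and S19A, and none from T18A or T18A/S19A. A Phos-tag gel should place the S19A signal at one phosphate. Microscopy won't substitute, because S19A cells barely stain and would falsely reassure me. Once the double mutant proves blank, I'll make it my zero, and choose the replicate number from the scatter on that scale.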